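It seems reasonable to centre a heartworm drug assay on the dose that paralyses cultured larvae. Larvae reared in a host, however, can need vastly more, probably because they are sturdier. A dose that counts as overwhelming in an artificial system may thus achieve little in a realistic one.

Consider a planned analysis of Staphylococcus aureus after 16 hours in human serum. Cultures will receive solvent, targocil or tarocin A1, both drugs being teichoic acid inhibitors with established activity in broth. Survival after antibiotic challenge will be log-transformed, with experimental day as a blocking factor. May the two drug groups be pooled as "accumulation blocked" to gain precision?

The label treats activity in one setting as proof of activity in another, although susceptibility often falls as conditions approach those of the host. Serum-incubated cells correspond to the host-reared larvae. If either drug underperforms, pooling will dilute any real effect of the polymer.

The analogy cannot identify which drug, but the answer here is known, although its cause is not. Targocil, an export inhibitor, leaves D-alanylated wall teichoic acid above broth levels even at 128 µg/ml. Tarocin A1 at 64 µg/ml inhibits the first enzyme and prevents the rise.

Keep the groups separate, and add tunicamycin at 128 µg/ml as a second first-step inhibitor. Measure polymer and D-alanine in equal numbers of cells, including broth-grown ones, and compute (inhibitor − broth)/(serum − broth). Classify a group as blocked only when both values are close to zero.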